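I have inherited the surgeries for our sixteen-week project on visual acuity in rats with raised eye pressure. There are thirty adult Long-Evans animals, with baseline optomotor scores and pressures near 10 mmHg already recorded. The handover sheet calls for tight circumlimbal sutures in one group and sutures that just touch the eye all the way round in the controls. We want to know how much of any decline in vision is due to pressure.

What I need is a control that stays at normal pressure for all sixteen weeks. A thread that just touches will not reliably give me that, because it can push pressure to 20 mmHg or beyond after three to five weeks. Having adults does not rescue the plan, as the rise also happens after the eye stops growing. Nor can I trust forceps clearance or a two-minute reading, since both look fine with that fit.

So I will leave plenty of slack, look for daylight under the exposed segments after the last throw, and start again if there is none. I have no established gap to aim for, which means photographing a few pilot eyes and watching their pressures for at least five weeks first.

I will book awake tonometry for every rat on Tuesday mornings until the end. My rule, written down today, is that a sham needs at least 80% of its readings below 20 mmHg. I will also plot each eye and list exclusions. Some will probably fail, so I need spare animals. Finally, even loose loops can cost some acuity, so I must compare vision with the shams as well as with baseline.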